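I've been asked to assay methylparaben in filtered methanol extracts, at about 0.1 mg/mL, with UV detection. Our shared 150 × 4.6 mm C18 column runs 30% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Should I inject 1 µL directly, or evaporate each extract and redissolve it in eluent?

Particles blocking the inlet aren't a concern, because the extracts are filtered. What catches my eye is a strong sample solvent entering an eluent with little salt. When a scarce counterion is what retains a charged analyte, even a minute injection can give unstable peak shapes, for reasons still unknown. Nicotine can do this with just 1 µL of methanol at 5 mM hexafluorophosphate, and then needs about 20 mM salt, mobile phase as its solvent, or a 0.5 µL injection.

But that problem concerns retention by a counterion. Methylparaben has no basic group, stays neutral in this acid, and is held by ordinary hydrophobic interaction. The salt is incidental, so normal volume rules apply, and 1 µL in a void volume of roughly 1.5 mL meets them easily. I'll skip the evaporation and inject 1 µL directly, against standards in methanol.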